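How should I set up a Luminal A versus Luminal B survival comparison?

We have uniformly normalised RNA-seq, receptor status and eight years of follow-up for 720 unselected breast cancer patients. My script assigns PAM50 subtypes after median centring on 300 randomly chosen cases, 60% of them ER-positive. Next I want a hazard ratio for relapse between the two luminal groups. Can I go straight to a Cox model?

Stabilise the groups first. Many tumours nearly tie between centroids, so redrawing those 300 would relabel roughly 5% of patients and could shift your hazard ratio.

Treat your current calls as provisional. Using all 720 patients, compute each gene's mean log2 expression per subtype, then average those means equally, omitting Normal-like if scarce. Subtract this from the original log2 values and reclassify. Only about 1% should now vary.

Repeat from ten starting draws, comparing calls pairwise and refitting the Cox model each time. Steadier labels do not guarantee better prognostic performance.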